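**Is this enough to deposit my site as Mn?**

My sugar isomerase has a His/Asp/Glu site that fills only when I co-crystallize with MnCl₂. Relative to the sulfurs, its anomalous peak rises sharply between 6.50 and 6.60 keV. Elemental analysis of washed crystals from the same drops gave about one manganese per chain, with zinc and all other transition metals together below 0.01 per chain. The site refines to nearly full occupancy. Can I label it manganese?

**Best answer**

Yes, go ahead. The time to hesitate is when the crystals might contain zinc picked up from reagents, labware or the protein preparation. It generally binds His/carboxylate sites more tightly than manganese, and it can take a large share while you still see a convincing manganese jump. You would then need data on both sides of the zinc edge, and those of any other candidates.

Your elemental analysis already settles that. It measured the crystals themselves, so it includes anything they concentrated during growth. Competitors totaling less than 0.01 per chain cannot account for a meaningful part of a nearly full site. Your edge pair then places the manganese at this particular position.

Finish in the normal way. Refine Mn with scattering factors for your collection energy, check that its B-factor resembles those of its ligands, and inspect the distances and residual density. Include the edge data and elemental analysis in your methods. Just limit the claim to these crystals, since it does not establish which metal the enzyme uses in cells.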